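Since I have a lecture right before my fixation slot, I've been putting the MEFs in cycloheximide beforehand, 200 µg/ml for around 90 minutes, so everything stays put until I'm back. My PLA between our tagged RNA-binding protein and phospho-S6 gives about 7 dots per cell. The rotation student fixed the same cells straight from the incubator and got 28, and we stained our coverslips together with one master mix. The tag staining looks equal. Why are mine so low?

The 90 minutes in 200 µg/ml cycloheximide is almost certainly the cause, given the shared staining and equal tag signal. It stalls ribosomes, but a protein that needs active translation can still leave them. Such strong, prolonged treatment can also induce eIF2α phosphorylation, a marker of initiation arrest, so you are probably fixing a different state. Phospho-S6 usually rises with this treatment, so epitope loss is less likely.

Leave the cells untreated during your lecture and fix straight from the incubator. Alternatively, fix beforehand in 4% PFA for 10 to 15 minutes and leave them in PBS at 4 °C. If you need cycloheximide, use 100 µg/ml for 5 to 15 minutes and fix promptly.

To confirm, fix untreated, short-pulse and 90-minute coverslips yourself, stain for phospho-S6 alongside, and blot parallel wells for phosphorylated and total eIF2α. The short pulse should match untreated cells in both dots and phospho-eIF2α. If even your untreated cells are low, compare fixative, confluence and time since feeding with the student's.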